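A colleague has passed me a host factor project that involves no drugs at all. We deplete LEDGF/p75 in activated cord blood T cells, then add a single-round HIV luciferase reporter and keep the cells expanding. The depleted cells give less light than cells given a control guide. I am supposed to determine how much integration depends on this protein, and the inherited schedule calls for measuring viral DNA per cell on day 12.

Depletion may silence proviruses as well as reduce their number. Since expressing T cells appear to be outgrown, my controls could lose more copies by day 12, hiding or reversing the integration defect. I will compare copies per cell on day 3 using nested Alu-LTR qPCR, which excludes unintegrated DNA, and repeat it on day 7. If the ratio of day 7 to day 3 copies is higher after depletion, late counts understate the defect. I am extrapolating from limited drug evidence, so that ratio is my check on whether this happens here.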